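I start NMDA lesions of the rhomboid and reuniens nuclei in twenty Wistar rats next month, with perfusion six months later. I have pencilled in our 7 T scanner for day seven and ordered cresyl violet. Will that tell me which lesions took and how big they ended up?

Move your T2 scans to one hour after infusion, since the signal is faint by day seven. At one hour it is clear and most extensive, whereas failures and vehicle controls show very little. Use it only to judge success, as it exaggerates volume around fivefold.

For size, order NeuN, outline the neuron-free areas and multiply their sum by section spacing. Cresyl violet also labels glia, so low-power outlines recover roughly half the damage, and less by six months.

Experience elsewhere is mixed, so check pilot scans against both stains before excluding any rats.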